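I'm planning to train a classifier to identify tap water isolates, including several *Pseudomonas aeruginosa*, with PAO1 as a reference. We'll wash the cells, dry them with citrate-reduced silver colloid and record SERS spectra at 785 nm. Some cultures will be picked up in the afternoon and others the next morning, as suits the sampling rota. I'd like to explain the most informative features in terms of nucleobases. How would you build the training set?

A washed bacterium can have very different spectra at different culture ages. In PAO1, the normally secreted pigment pyocyanin dominates at 6 hours but is insignificant at 3 and 24 hours, even though the 24-hour broth is blue-green. With your rota, the classifier could learn collection time, and you could label pigment features as nucleobases.

Your isolates may keep a different schedule, so start with a pilot. Inoculate at OD 0.15 and harvest at 3, 6 and 24 hours on three separate days. Adjust every harvest to OD 0.3, since density can also alter the pattern, and wash three times in water.

Alongside the cells, measure a pyocyanin standard, blank colloid and the last wash (60 µL, filtered at 0.22 µm and dried with 80 µL of colloid). Pyocyanin found only with cells is cell-associated. If the wash shows it too, wash more and retest. If it never appears, compare with nucleobase standards.

Then choose one reproducible harvest time, with 6 hours as the first candidate, and use that time and density for every training culture and every unknown.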